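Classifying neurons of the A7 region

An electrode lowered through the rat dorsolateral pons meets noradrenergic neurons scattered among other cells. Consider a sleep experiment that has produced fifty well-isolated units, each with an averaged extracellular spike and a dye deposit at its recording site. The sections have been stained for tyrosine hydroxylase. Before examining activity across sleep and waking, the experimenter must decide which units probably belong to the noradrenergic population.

The phases of an ordinary spike lengthen together, whereas a noradrenergic-type spike has a normal first phase followed by an unusually late trough. The two can therefore have the same total duration, which defeats a width cutoff. A notch is also a poor guide, since many putative noradrenergic A7 cells lack one.

Filter all records alike, using 0.3–3 kHz to match the glass-electrode values given here. Display the main peak upward. Define D2 as the interval from onset to the baseline crossing after that peak, and D3 as the interval from onset to the subsequent trough. Calculate D3/D2. A spike with D2 of 0.6 ms and D3 of 0.9 ms gives an ordinary 1.5. The same trough time with D2 of 0.4 ms gives 2.25.

Ratios above about 1.7 mark candidates. Because support for this value is thin, plot a histogram while blind to state-related firing, and divide it only at a real gap. Retain candidates recorded among stained neurons, since other cells can share this shape. Certain identification requires juxtacellular labeling.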